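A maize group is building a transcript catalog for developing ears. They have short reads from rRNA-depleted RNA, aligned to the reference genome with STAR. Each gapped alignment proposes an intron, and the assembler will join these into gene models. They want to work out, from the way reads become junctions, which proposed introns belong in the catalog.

Trusting well-supported canonical junctions fails because alignment errors can recur. Suppose an unspliced read comes from repeat A, but a variant makes its tail match nearby copy B. Splitting it removes the mismatch and invents an intron. It follows that this intron's ends resemble each other, and its sequences usually occur elsewhere too.

Before assembly, therefore, run EASTR to align 100-base windows around both splice sites and count genomic hits for matching segments. Remove alignments it flags for similar, multicopy flanks or a joined sequence that maps contiguously. These are probable artifacts, so inspect losses among tandem genes.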